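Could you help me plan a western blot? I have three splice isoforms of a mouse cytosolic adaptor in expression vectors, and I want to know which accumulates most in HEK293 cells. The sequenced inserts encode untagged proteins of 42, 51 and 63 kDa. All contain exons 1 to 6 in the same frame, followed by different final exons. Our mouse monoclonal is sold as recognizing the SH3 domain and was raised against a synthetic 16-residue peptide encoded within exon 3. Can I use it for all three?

Yes, an ordinary blot with that antibody will do. A domain label becomes misleading when the immunogen runs past the named domain into alternatively spliced sequence, because the antibody may then bind a tail that only some isoforms carry. Names can also mislead when several transcripts encode one protein. Your entire immunogen lies within exon 3, which all three proteins contain, and you already know that the inserts encode distinct products. Expect all three to be recognized. You have no need to build tagged versions or map the epitope.

1. Transfect each construct into its own well, using the same vector backbone, cell density and molar amount of plasmid. Include an empty-vector well to reveal background bands and any cross-reacting human protein.
2. Harvest all wells at the same time, lyse the cells on ice with protease inhibitors, and measure the protein concentration.
3. Run a short dilution series to find a load at which signal rises in proportion to the amount of lysate.
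4. Load equal amounts of reduced, denatured lysate on a 10% gel beside a ladder. Transfer the proteins, then stain and image the membrane for total protein.
5. Block, incubate with the monoclonal at the supplier's recommended dilution, wash, and apply an anti-mouse secondary. Wash again and image without saturating the bands.
6. Identify the bands near 42, 51 and 63 kDa by comparison with the empty-vector lane. Subtract background, including any endogenous signal at that position, and divide by the lane's total protein signal.
7. Repeat with at least three independent transfections, checking that transfection efficiency is similar across constructs.

You can read consistent differences in normalized signal as differences in accumulation. If one lane is blank, look at transfection, solubility and protein stability, since that isoform contains the full peptide used to raise the antibody.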